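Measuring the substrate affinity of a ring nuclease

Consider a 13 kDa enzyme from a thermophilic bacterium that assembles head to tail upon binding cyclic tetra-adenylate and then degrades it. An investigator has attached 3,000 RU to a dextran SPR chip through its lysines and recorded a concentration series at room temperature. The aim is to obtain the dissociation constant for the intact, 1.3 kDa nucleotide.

Such sensorgrams record retained mass, which declines both when substrate dissociates and when it is cleaved into weakly held products. Dense, random attachment permits adjacent protomers to form active enzyme, even in the cool of the instrument. The fitted KD can consequently be more than tenfold too high, with no evident benefit from stacking.

The remedy is to reduce density until KD stops falling. Prepare six surfaces using twofold protein dilutions from 1 µM to roughly 30 nM. Check the available signal with Rmax = immobilised RU × ligand mass/protein mass; here, 100 RU yields at most 10 RU.

Titrate each surface with substrate and with a non-cleavable analogue verified by HPLC. A fully 2′-fluoro ligand suits enzymes that use the ribose 2′-OH as nucleophile. Use single-cycle kinetics with threefold steps spanning 0.1 to 200 nM, 120 s injections and 600 s dissociation.

Accept the substrate's low-density plateau, checking it against the analogue, whose KD should be independent of loading. Support for this mechanism is indirect and comes from one protein, so no fixed correction can replace these controls.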